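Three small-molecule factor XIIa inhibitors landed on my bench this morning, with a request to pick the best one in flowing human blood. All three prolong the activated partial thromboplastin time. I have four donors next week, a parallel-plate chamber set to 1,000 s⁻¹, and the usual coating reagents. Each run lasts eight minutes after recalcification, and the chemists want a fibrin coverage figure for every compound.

Most people would start with plain collagen, leaving out tissue factor (TF) because it should bypass factor XIIa. But collagen makes so little fibrin in eight minutes that all three compounds could look equally feeble. Immobilised TF gives me more fibrin, and part of it can still require factor XIIa.

So I will rank them on collagen overlaid with about 500 pM TF, keeping a plain spot upstream for comparison. I will tune the TF until vehicle fibrin appears mostly in the second half of the run. Each compound's score will be vehicle coverage minus treated coverage within the same donor. I will give the chemists that difference and the baseline for both surfaces, without percentages where vehicle is near background. Activity on TF will not be grounds for calling a compound unselective.

This rests on little evidence, and other labs have had mixed results, so my first runs must test it. Corn trypsin inhibitor (40 µg/mL at collection) and inactivated factor VIIa (1 µM) should each reduce fibrin, and do better together. If the former does nothing, I will adjust TF before ranking anything.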